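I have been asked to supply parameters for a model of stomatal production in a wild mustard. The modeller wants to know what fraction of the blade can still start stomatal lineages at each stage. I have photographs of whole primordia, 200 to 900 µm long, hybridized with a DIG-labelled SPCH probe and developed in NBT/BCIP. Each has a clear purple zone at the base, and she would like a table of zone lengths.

Whatever length I supply becomes the point where her model stops initiation. Purple precipitate shows the strong basal zone but can miss lone SPCH cells farther up, so these photographs could make initiation end too soon. I need to measure that boundary with tyramide-amplified fluorescence first.

I can keep the probe. After hybridizing and washing new primordia, I will quench with hydrogen peroxide, block, and apply mouse anti-DIG followed by peroxidase-conjugated goat anti-mouse, washing after each. Alexa Fluor 488 tyramide comes next, titrated so that sense controls stay blank. After two days in ClearSee with 1% Calcofluor White, I will take confocal stacks all the way to the tip.

I will count epidermal cells containing clustered dots and divide each cell's distance from the base by primordium length. She will get those positions, plotted against primordium length.

Could I just stretch the old values? No general correction exists, and the evidence for missed cells is qualitative and narrow. Comparing both stains on size-matched primordia will tell me whether our mustard is affected.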